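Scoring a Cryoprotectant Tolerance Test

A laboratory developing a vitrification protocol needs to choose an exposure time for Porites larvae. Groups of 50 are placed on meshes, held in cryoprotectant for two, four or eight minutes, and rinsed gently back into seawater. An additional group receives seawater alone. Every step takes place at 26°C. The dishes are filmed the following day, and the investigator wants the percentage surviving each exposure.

The ordinary proportion serves here. For each dish, count the normally shaped larvae swimming directionally forward, divide by 50, and multiply by 100. Leave out bodies that lie still or spin in place, since beating cilia alone do not show that a larva has recovered. Average across replicate dishes and compare each exposure with the seawater group.

This calculation assumes that each swimmer is one original larva. That assumption becomes doubtful after vitrification and warming, when coral larvae can apparently crack into pieces that swim like small, whole animals. Counts from such material need a comparison of body volumes with untreated controls before they can be read as survival.

These larvae, however, remained at 26°C throughout. They never formed a glass or underwent warming from one, so that source of breakage is absent, and there is no need to measure volumes to interpret the count. Report the percentages as survival at one day, and carry the exposures that the larvae tolerate well into the cooling stage of protocol development.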